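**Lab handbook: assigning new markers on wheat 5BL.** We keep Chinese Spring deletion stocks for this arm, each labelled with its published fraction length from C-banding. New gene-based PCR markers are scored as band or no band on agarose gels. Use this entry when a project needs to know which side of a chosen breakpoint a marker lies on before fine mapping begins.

1. Run euploid, nullisomic and telosomic controls, because the band must be specific to the arm.
2. **Run the boundary stock with at least two independent, less deleted stocks, one broken just beyond it.** An apparently terminal deletion can carry an unseen distal fragment, as 4AL-13 does on chromosome 4A. Skip this only for stocks verified by dense genotyping.
3. **Record "proximal" only when all these stocks amplify.** Smaller deletions must keep anything truly proximal. Record "distal" when the boundary stock is blank and the series is consistent.
4. Where only less deleted stocks are blank, place the marker without the boundary stock, whose band may come from a fragment. Replicate extractions would simply reproduce that band.
5. Repeat one-off conflicts, since PCR can fail. Bin shared conflicts separately, since they indicate a rearrangement.
6. As markers accumulate, reorder the stocks to minimize conflicts, because the labels can misstate both order and content.
7. Consult an assembly or genetic map before choosing flanking markers, because a wrong bin misdirects all later work.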